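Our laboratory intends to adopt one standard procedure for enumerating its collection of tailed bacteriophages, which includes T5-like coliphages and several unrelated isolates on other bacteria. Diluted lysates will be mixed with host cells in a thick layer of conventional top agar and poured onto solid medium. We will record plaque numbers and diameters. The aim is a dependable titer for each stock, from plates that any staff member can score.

The overlay will be specified before any titers are assigned. Concentrated gel impedes phage diffusion, and T5-like phages on E. coli make plaques only a quarter to a third as wide in 0.5-0.75% agar as in 0.3%. Their apparent titer also falls by a factor of two to four, an error that averaging cannot remove.

These phages will be assayed in 0.3% agar on a 1.5% base. Agarose will not be substituted: at 0.2-0.3% it recovers about a third fewer plaques and at least halves their width, probably by gelling more strongly.

The unrelated isolates may also benefit from a softer layer. For each, a single dilution series will be plated three times in each of the existing overlay, 0.3% agar, 0.2% agar and 0.3% agarose, with host, volume and incubation unchanged. We will identify the top count and the concentration below which counts stop climbing.

The existing recipe will be retained where it gives equal counts and legible plaques. Elsewhere, the standard will be 0.3% agar unless that isolate's plates favor an alternative.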